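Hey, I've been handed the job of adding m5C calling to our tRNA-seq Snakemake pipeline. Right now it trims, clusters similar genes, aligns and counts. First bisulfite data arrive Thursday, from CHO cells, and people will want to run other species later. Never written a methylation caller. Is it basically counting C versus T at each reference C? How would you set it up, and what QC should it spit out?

Yes, it's C/(C+T), but alignment and clustering need changing too.

- Recluster on C-to-T converted mature sequences, masking positions where members' original sequences disagree. Mixed C/T positions can fake m5C, because TGIRT often reads a modified U (probably acp3U, around position 20) as C.
- Align with a bisulfite-aware tool such as HISAT-3N, sense strand only, and deduplicate only with UMIs.
- Count with pysam, raising its depth cap. Start with 50 reads, 10% methylation and a binomial test against background with FDR correction, but output all counts.
- Keep references and thresholds in per-species config.

For QC, report mapping and multimapping rates, coverage, conversion (ideally 99%), unconverted Cs per read, non-C/T mismatches, masked positions and replicate agreement. Positions 48 to 50 and Asp C38, in standard tRNA numbering, are your CHO positive controls.

Before Thursday, test on simulated reads with known methylation, and ask for an unmodified spike-in and an unconverted library.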